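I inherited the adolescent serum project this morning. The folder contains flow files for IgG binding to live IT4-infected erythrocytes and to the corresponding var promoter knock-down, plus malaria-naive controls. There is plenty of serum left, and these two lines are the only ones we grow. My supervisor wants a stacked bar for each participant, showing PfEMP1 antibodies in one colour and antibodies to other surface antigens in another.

I could draw the bars today if the knock-down were truly bare of PfEMP1. But suppressed transcription does not guarantee that, and residual protein could make my "other" segment about twice its proper height.

We have no SBP1 knockout, which leaves trypsin. My instinct is that it would shave off RIFINs too, but that depends on concentration. They are reportedly cleaved at 1 mg/mL and spared at 10 µg/mL, where PfEMP1 usually comes off.

I will first try 0, 5 and 10 µg/mL TPCK-treated trypsin on both lines, for 15 minutes at 37 °C, then add inhibitor and wash. I want a shared plateau and preserved RIFIN and STEVOR bands, since the residual PfEMP1 is only an inference and our variant might be resistant.

Then I will restain everything together. Using background-corrected signals for mock parent (P), mock knock-down (K) and digested knock-down (T), each bar gets (P − T)/P for PfEMP1 and T/P for the rest. I will hatch (K − T)/P within the PfEMP1 segment so that readers can see how much rests on the digestion.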